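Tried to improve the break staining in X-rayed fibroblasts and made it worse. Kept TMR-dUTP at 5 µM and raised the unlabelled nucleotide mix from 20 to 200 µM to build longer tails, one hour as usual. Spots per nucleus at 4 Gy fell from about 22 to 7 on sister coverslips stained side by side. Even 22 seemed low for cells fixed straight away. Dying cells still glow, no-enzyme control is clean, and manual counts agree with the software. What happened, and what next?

You most likely diluted out the label. TMR-dUTP fell from 20% of the nucleotide pool to about 2.4%, and TdT probably adds natural nucleotides much faster, leaving some tails with no dye at all. Those breaks go uncounted, while dying cells have enough ends to glow regardless.

You're right about 22, too. A 4 Gy dose makes roughly 120 to 160 double-strand breaks in a G1 cell, plus thousands of single-strand breaks. Even your original mix probably left ends dark, and many ends carry 3′ phosphate or phosphoglycolate, which TdT cannot extend.

I'd do the following on sister coverslips:

1. Put the dye in excess and give it longer. Compare your original conditions with 50 µM TMR-dUTP and 10 µM total unlabelled mix for 12 hours at 37°C in a dark, humid chamber, at fixed imaging settings. The optimum for TMR may differ, so vary the unlabelled mix and time until counts level off while the no-enzyme control stays clean.
2. With the best mix, try pretreating with endonuclease IV, which removes both blocking groups. It also nicks abasic sites, so include a treated 0 Gy control.
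3. Irradiate on ice and keep cells cold until fixation, since many single-strand breaks rejoin within minutes.
4. If counts stay low, improve access with 0.5% Triton for 15 minutes or a light proteinase K digestion.

If spots remain dim, switch to BrdUTP with antibody detection, which incorporates better and amplifies the signal. TdT labels nicks as well, so for a double-strand break count, use γH2AX or 53BP1 foci at 30 minutes after 1 Gy.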